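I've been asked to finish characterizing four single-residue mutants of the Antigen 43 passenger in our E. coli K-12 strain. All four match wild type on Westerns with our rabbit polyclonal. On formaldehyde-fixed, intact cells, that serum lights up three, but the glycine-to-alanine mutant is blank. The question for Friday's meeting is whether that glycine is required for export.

I'll shave unfixed cells first, using 20 µg/mL proteinase K on 10^9 cells/mL at 37°C, timed to remove wild-type passenger but spare a protease-sensitive periplasmic control. After stopping digestion, I'll blot beside untreated cells. Losing the mutant band means it got out.

Blank cells can't settle this, because one replacement may hide a folded passenger's epitopes while leaving export, function and Western detection intact. I'll call the glycine required only if the mutant is digested solely after permeabilization, isn't shed, and shows no surface staining through a distant tag.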